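Can a gene multiply without its marker noticing? In bacteria selected for higher expression, extra gene copies are often tracked through a fluorescent neighbour. But a duplication can stop short of that neighbour, so copies accumulate while its glow stays unchanged.

Similarly, an electronic cortisol sensor responds only if its DNA receptor both binds the hormone and changes shape. At certain temperatures it binds silently, probably because it is already folded that way. Each method loses the events that miss a second condition.

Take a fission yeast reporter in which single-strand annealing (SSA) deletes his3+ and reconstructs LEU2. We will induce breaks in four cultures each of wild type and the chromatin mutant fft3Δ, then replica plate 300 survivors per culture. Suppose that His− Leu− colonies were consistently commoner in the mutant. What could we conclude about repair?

Find the second condition. The rebuilt gene, like the duplication or the bound hormone, can exist unannounced, because we see it only if it supports timely growth. Such colonies do occur in fft3Δ, although their cause, unlike the duplication's invisibility, is unexplained. We might undercount SSA by the entire double-negative class and wrongly announce a shift to end joining.

Failure on the replica therefore establishes no pathway. Sequence junctions from 10–20 double negatives per strain, picked off nonselective plates. Multiply the fraction carrying SSA by the double-negative count, add the His− Leu+ colonies, and divide by all colonies, correcting for uninduced background. Test separately for delayed SSA by measuring product and cutting over time with qPCR.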